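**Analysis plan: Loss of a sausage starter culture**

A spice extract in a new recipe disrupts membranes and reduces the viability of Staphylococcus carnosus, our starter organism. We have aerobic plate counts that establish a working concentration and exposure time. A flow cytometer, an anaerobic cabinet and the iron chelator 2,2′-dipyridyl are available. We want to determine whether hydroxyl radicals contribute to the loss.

**Rationale.** We will interpret a lack of rescue only if dipyridyl demonstrably lowers the radical signal in extract-treated cells. The chelator can be harmless alone yet intensify the signal, DNA damage and death caused by a membrane-active substance. Neither a chelator-only control nor protection from another stress excludes this. The evidence is narrow, and other compounds show protection, so we must check our own pairing of organism and extract.

**Step 1.** We will divide each of at least three independent cultures among solvent and extract, each with 0, 250 and 500 µM dipyridyl.

**Step 2.** In every condition, we will measure colony-forming units (CFU) and assess the radical probe hydroxyphenyl fluorescein (HPF) by flow cytometry. Matching samples without dye will establish background fluorescence.

**Step 3.** For each culture and chelator dose, we will calculate log reduction as log10(CFU without extract / CFU with extract).

**Step 4.** We will read the two measurements together.

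- If signal and killing both decline, radicals may contribute.
- If the signal reaches baseline and killing continues, they are probably not required.
- If the signal persists or rises, the test is inconclusive. Greater killing indicates an interaction with the chelator. Unchanged killing might conceal protection offset by harm, although that possibility is only an inference.

**Step 5.** Even if dipyridyl protects, we will compare killing and HPF aerobically and anaerobically without chelator. Anaerobic work will use anaerobically grown inocula, oxygen-purged medium and an obligate aerobe that must fail to grow. Undiminished killing will show that reactive oxygen is not required, though it may contribute in air.

**Reporting.** Because HPF is imperfectly specific, our conclusion will rest on agreement between verified suppression and the anaerobic comparison. If survival is unchanged and suppression is unverified, we will report the role of hydroxyl radicals as unresolved.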